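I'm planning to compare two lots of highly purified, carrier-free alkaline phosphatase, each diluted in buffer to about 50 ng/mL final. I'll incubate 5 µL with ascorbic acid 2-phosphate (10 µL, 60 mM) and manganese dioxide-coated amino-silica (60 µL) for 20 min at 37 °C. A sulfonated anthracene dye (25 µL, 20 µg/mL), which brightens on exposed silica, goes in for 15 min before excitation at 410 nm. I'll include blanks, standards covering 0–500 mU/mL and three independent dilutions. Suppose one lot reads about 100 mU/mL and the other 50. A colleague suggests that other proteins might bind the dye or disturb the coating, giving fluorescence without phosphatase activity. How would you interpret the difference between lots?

The signal depends on enzyme-generated ascorbate dissolving the coating so that dye can bind the silica beneath. For protein to mimic this, there would have to be enough to bind an appreciable share of the dye or alter an appreciable area of coating. That is conceivable with a protein-rich sample, but these lots are highly purified and contain no carrier.

At 50 ng/mL, the phosphatase is roughly 0.4 nM, and any contaminating protein is only a small fraction of that mass. The dye ends up at 5 µg/mL, roughly 10 µM, which is more than ten thousand dye molecules per enzyme molecule. Even several binding sites per protein would capture a negligible share, and a few nanograms of protein per well could hardly strip the particles. Catalysis gives a signal because each enzyme molecule releases many thousands of ascorbate molecules during the incubation. Both lots also contribute about the same protein mass, making nonspecific binding an even poorer explanation for a twofold gap.

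Both readings lie within your standards. Provided the independent dilutions agree, the first lot has about twice the phosphatase activity per unit mass under these conditions. If the readings and the 50 ng/mL refer to the same solution, that is roughly 2,000 versus 1,000 U/mg, and you would need about twice as much of the weaker lot for the same activity.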